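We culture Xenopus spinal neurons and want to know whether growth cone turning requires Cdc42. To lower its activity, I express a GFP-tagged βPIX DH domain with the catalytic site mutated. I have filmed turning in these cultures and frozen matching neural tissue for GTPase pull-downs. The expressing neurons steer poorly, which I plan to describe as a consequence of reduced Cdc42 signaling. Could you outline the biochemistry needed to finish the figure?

Writing that now could get the direction of the change backward. Active non-muscle myosin II binds the DH domains of Dbl-family GEFs and keeps them quiet. An isolated mutant domain can compete for myosin and raise Cdc42-GTP, apparently by liberating endogenous GEFs. Poor steering could therefore reflect too much activity. The evidence is narrow and laboratories disagree, so establish what happens in frog neurons as follows.

1. Write down what the fragment can bind. Tying up a substrate or activator should lower activity, while tying up an inhibitor should increase it.

2. Above all, compare GFP alone with mutant and wild-type fragments expressed at equal levels. Calculate (pulled-down/total GTPase in the sample) divided by (pulled-down/total GTPase with GFP). A mutant value reproducibly above one contradicts your description, and a similar rise with both fragments suggests that their catalysis is not responsible.

3. Immunoprecipitate native βPIX with an antibody that recognizes the frog protein outside its DH domain. Displacement should leave less myosin IIB per unit of βPIX.

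4. Treat control cultures with blebbistatin, beginning at 50 µM for 30–60 minutes, and compare them with vehicle. This tests whether freeing GEFs without a fragment increases activity.

5. Assay Rac1 as well as Cdc42, because the responding GTPase depends on cell type.

6. Standardize growth factors and collection times. Nerve growth factor can briefly separate the complex within about ten minutes.

7. Probe which event comes first. Active Cdc42 can itself detach βPIX, apparently through PAK1, so ask whether displacement survives dominant negative PAK1. Also ask whether depleting endogenous GEFs weakens activation, bearing in mind that several may contribute. These checks will not exclude every alternative.

If Cdc42-GTP does not fall, use another means of lowering it before claiming that turning requires it.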